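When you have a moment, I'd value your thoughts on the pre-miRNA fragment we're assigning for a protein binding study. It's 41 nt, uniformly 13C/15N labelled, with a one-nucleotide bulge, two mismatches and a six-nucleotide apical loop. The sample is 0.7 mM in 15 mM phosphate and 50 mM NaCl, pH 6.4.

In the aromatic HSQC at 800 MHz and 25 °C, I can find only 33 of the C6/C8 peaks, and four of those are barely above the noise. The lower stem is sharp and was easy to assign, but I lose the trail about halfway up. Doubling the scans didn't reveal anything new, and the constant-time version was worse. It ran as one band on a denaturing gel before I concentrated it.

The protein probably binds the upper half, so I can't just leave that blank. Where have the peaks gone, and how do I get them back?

Most likely the upper half is broadened by conformational exchange around the bulge, mismatches and loop. Constant time penalises broad lines, so use an ordinary HSQC or aromatic TROSY at 5, 15, 35 and 45 °C. I'd bet on warming. Track peaks so your assignments transfer.

If a mismatch could protonate, especially A–C, pH 6.4 may leave it half switched. Try aliquots at pH 5.5 and 7.5.

Dimerisation through the loop is less likely given the sharp lower stem, but a denaturing gel would miss it. Run a native gel, and if necessary heat to 95 °C at about 20 µM, snap cool and reconcentrate to 0.2 mM.

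Failing those, assign a shorter upper-half hairpin. If either mismatch is G–G, its guanines may be swapping syn and anti roles, and N1-methylguanosine at one of them can trap one orientation. Check that the remaining iminos barely move. Try adding protein too, since binding may select one conformation and restore peaks.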